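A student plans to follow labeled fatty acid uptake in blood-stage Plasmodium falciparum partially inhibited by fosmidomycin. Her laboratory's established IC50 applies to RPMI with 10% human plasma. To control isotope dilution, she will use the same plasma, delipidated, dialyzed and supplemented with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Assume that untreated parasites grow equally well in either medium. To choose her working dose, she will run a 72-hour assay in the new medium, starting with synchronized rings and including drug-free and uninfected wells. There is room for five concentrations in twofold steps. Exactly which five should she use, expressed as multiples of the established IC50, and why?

The usual choice would be 0.25, 0.5, 1, 2 and 4 times the established IC50, provided the new medium leaves sensitivity unchanged. Fosmidomycin is small and very polar, so losing lipoprotein binding should hardly alter its free concentration. It acts within the first cycle, making 72 hours from rings sufficient. Equal untreated growth also argues against generally sick parasites.

But equal growth only tells me that the medium is adequate while isoprenoid synthesis is working. What might the parasites draw from their surroundings once it is inhibited? They can take up farnesol and geranylgeraniol and phosphorylate them for use in protein prenylation, partly bypassing the fosmidomycin block. Whole plasma carries isoprenoid lipids, so the established IC50 may already include some protection from salvage. Delipidation should remove much of that supply. Palmitate and oleate cannot replace it, and the parasite cannot convert cholesterol back into prenyl precursors. Untreated parasites would make their own and show no defect, while treated ones could become more sensitive.

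I see no comparably persuasive reason for resistance to increase. I am much less sure of the size of the shift, because the usable prenol supply in this plasma is unknown and could be small. I therefore want extra room below the old IC50 while keeping one point above it. That also suits her purpose, since she needs partially inhibited parasites that still take up fatty acids.

I would use 0.125, 0.25, 0.5, 1 and 2 times the established IC50. This series brackets a twofold to fourfold increase in sensitivity and still captures the midpoint if nothing changes. Her working dose should then come from that new curve.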